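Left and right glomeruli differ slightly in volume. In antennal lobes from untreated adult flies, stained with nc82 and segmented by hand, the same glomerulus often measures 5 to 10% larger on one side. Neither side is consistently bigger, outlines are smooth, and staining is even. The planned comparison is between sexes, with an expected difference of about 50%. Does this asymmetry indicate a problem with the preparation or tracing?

No. A 5 to 10% difference with no consistent direction is ordinary for hand-segmented glomeruli, and smooth outlines with even staining suggest the preparation is sound. Some of it is real biological variation and some is boundary placement. Volume scales with the cube of the radius, so for a glomerulus 20 µm across, shifting the outline by just 0.2 to 0.3 µm accounts for the whole difference. That is about the lateral resolution of a confocal.

An expected effect of 50% should stand well clear of this, so I would go ahead as follows:

- Average left and right to give one value per fly, since the two sides are not independent samples. If one lobe is damaged, use the intact side, and set that rule beforehand.
- Aim for about 10 to 15 flies per sex from two or three independent batches, matched for age, rearing temperature and density.
- Stain both sexes in parallel and mount with spacers, because compression distorts volumes. Keep the objective and z step constant, with steps of about 0.5 to 1 µm.
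- Code the filenames before tracing, and have one person apply the same boundary criteria throughout.
- Report both absolute volume and volume as a fraction of the antennal lobe, since females are generally larger. A neighboring glomerulus that you expect to be similar between sexes makes a useful control.

If you want a figure for your tracing error, retrace five or six glomeruli a few days later without looking at the originals. Agreement within roughly 5 to 10% is adequate here. I would only revisit an individual brain if its sides differed far more than usual, checking for a tear or an outline that includes part of a neighbor.

If DA1 is not already your target, consider tracing it too. It is reliably larger in males, so it gives you a positive control in the same stacks.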